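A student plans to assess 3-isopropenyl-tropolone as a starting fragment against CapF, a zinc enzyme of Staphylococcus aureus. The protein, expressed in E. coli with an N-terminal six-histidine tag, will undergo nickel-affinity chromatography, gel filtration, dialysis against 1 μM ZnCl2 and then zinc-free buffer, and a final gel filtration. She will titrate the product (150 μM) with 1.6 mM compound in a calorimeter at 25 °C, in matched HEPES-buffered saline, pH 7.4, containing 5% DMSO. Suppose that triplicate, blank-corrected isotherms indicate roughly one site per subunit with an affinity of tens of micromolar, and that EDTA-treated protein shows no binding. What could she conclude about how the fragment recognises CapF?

She could conclude that the fragment binds one metal-dependent site per subunit, with respectable affinity for its size, most probably by chelating CapF's own zinc.

Tropolones grip metals through their adjacent oxygens, and both the stoichiometry and the loss of binding after EDTA fit that mode. The histidine tag could also hold metal, but to explain the isotherms it would need to retain about one ion per subunit. Its zinc binding is comparatively weak and labile, so loading at only 1 μM, followed by zinc-free dialysis and gel filtration, should leave little there. The enzyme's tightly bound zinc accounts for the single site. The exact coordination geometry would require a structure.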